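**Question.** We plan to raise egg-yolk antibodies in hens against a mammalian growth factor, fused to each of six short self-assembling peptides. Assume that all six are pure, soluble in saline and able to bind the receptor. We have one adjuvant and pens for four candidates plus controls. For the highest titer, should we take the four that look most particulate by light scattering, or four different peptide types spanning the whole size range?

**Best answer.** Your first option discards whatever fails to resemble the expected success, before any independent test. The mistakes of such a filter all fall on unconventional positives, and the survivors then seem to confirm the expectation. Single-cell analysts risk this when they delete gene expression patterns that match no known pathway: some reflect real variability, possibly because different cells activate different genes.

For you, the unconventional positive would be a fusion that stays small in saline but works in the bird. You would lose it and never learn that size was a poor guide.

Take the second option. In mice, a fusion can read as monomeric by both dynamic light scattering and size exclusion with multi-angle detection, yet raise much higher titers than the antigen alone. That rests on little evidence and has no proven mechanism, so in hens it is only a suspicion.

To check it, include apparent monomers among your four. Slightly slower dissociation from immobilized receptor may help you choose between them, but don't require it. Give the control hens unfused growth factor with the same boundaries, dose and adjuvant, choose by yolk titer, and then see whether size tracked the outcome.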